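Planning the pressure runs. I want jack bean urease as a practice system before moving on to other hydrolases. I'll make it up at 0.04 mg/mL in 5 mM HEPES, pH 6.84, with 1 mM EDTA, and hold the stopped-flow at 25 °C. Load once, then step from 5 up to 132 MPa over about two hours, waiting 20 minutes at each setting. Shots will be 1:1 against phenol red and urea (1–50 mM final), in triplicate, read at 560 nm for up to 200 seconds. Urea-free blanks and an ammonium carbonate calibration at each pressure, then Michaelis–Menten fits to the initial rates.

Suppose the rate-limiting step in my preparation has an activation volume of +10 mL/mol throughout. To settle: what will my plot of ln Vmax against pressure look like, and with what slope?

Let's follow a urease molecule from loading onward. It sits in the syringe near neutral pH at 25 °C, with EDTA mopping up inhibitory trace metals. Its own nickel is buried and tightly held, so EDTA won't appreciably remove it. Every 20 minutes we squeeze harder, and the molecules in our last shots have lived through the whole two hours.

Could they be dying along the way? Since time and pressure rise together, cumulative denaturation would look like extra positive activation volume. Losing 10% of the activity would add about 2 mL/mol, and losing 40% would double our slope. But urease is a sturdy hexamer, and irreversible pressure denaturation of such proteins generally takes several hundred MPa at room temperature. We stop at 132 MPa, so our molecule should arrive at the mixer intact. A final shot back at 5 MPa would confirm that cheaply.

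Now it meets urea and starts raising the pH. With so little buffer, it may be in noticeably more alkaline surroundings well before 200 seconds, so we fit the early linear stretch, which the stopped-flow easily resolves. Pressure also shifts the pKa values of the dye and buffer, but our calibration at each pressure accounts for the changed optical response. The enzyme itself feels a HEPES shift of only roughly 0.1 pH unit, too little near its broad optimum to rival the effect we're measuring.

So we can write the slope as −ΔV‡/RT, which is −10 divided by 2479 in these units. We should see a straight, descending line with a slope of about −0.0040 per MPa. From 5 to 132 MPa, ln Vmax falls by about 0.51, leaving Vmax at about 60% of its starting value.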